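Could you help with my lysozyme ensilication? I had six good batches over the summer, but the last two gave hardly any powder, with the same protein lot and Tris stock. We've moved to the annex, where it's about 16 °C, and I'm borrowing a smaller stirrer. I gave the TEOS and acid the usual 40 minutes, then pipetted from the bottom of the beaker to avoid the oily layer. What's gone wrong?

Your TEOS almost certainly hasn't finished hydrolysing. The oily layer is unreacted TEOS, so you pipetted mostly acidic water with little silica in it. The colder room slows the reaction, and weaker stirring reduces contact between the two liquids.

For the next batch:

1. Make a fresh mixture in your usual proportions and stand it in a water bath at 22 to 25 °C.
2. Stir hard enough to make the whole liquid cloudy, with no layer on top. A small, covered flask will help the borrowed stirrer cope.
3. Wait until it becomes one clear phase, even if that takes an hour or more. It should stay uniform after a minute without stirring.
4. Let any warmth subside, then add it promptly to the lysozyme, also at 22 to 25 °C, stirring gently.

Before committing a full batch, add some at your usual ratio to 1 mL of lysozyme solution. It should turn cloudy within minutes. If it doesn't, check that the pH after addition is still around 7.

If the TEOS hasn't cleared after about 90 minutes, remake it at half scale with fresh acid, then try another bottle of TEOS. If you kept the failed filtrates cold, most of the lysozyme is probably still in them, so check the pH and try a little with properly hydrolysed TEOS.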